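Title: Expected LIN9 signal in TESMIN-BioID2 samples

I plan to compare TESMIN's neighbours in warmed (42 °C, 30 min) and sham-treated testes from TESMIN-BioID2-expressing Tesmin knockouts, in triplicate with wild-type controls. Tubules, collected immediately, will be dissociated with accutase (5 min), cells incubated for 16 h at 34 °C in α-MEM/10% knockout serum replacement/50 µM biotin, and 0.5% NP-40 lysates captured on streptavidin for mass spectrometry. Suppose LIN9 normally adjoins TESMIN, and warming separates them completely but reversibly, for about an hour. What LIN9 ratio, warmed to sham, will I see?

BioID2 records proximity while it has enough biotin to label efficiently, and the tags accumulate over many hours. In this design, that recording period is essentially the 16 h incubation, which begins after warming has ended.

One might wonder whether overnight culture of dissociated cells creates neighbours that TESMIN never has in the testis. That could matter for new hits, but LIN9 is a real neighbour by your premise, and both groups undergo the same culture, so it should not shift this ratio appreciably.

The timing does decide it. If LIN9 returns about an hour after warming, the warmed cells label it normally for roughly 15 of the 16 hours, or slightly longer because collection and dissociation use up part of that hour. With roughly steady labelling, the ratio is 15/16, or about 0.94. Any LIN9 tagged beforehand with endogenous biotin keeps its tag during separation, pushing the ratio closer to 1. A difference of around 6% is well within the usual scatter of triplicate streptavidin pull-downs. Wild-type controls will identify background binding but cannot recover the timing.

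To detect the separation, you would need a snapshot, such as proximity ligation on tissue fixed immediately after warming, or a short TurboID pulse within that first hour.

With the present protocol, you will see a warmed-to-sham LIN9 ratio of about 1, indistinguishable from no change, even though the proteins separated completely.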